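Toss a dormant darkling beetle into the air, watch it drop, and you might hastily call it flightless. Yet such beetles take off from a wet tile surrounded by water. The toss probably gives them no reason to fly.

You could likewise call steroid-treated zebrafish larvae healthy, since their muscle can look intact. Warm them so that they swim, and fibres detach, probably because weakened muscle is finally under load. In each animal, the answer depends on what the test demands.

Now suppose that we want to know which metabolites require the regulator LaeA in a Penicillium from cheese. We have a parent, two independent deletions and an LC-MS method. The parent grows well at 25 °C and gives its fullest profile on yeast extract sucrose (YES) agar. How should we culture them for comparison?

Choosing for abundance alone risks another test that demands too little. The plate stands where the toss and the resting larva stood, and an unchanged peak could wrongly clear LaeA of involvement. Our remedy differs, though: we change the food instead of adding a provocation.

In Aspergillus niger, YES somehow bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86. Czapek yeast autolysate (CYA) agar exposes it, and is the better single medium there. For Penicillium this is only a suspicion, so pilot the strains on both agars, starting with seven days in darkness. Masking would appear as a parental peak that the deletions keep on YES but lose on CYA. If you find that, run the main comparison on CYA.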